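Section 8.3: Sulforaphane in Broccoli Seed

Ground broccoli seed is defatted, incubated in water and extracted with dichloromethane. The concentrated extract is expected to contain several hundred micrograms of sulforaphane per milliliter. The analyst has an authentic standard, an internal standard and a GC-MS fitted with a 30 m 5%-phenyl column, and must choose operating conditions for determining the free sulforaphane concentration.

Most analysts first cool the inlet and transfer line, keeping an ordinary ramp to 280 °C. Yet sulforaphane passes those zones quickly and spends minutes in the column, where it can decompose. Instead, hold the oven at 150 °C until elution is complete. A 225 °C inlet with a 20:1 split destroys less than 1%, and a 290 °C transfer line causes no detectable loss. Verify the program by following m/z 113 throughout a standard run. Any 3-butenyl isothiocyanate formed in the column appears as a broad hump preceding sulforaphane, so a small peak at its usual position does not establish survival.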